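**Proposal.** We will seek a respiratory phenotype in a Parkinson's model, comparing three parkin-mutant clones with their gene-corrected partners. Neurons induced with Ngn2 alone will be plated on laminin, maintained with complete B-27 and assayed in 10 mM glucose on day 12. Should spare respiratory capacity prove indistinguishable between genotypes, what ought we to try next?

**Review.** Most readers would blame genetic background, but your corrected partners already control for that. My concern is that the cells are cushioned throughout their growth. When nothing strains a function, impaired and intact versions can perform alike. A mould lacking the regulator LaeA, for instance, keeps making some metabolites on rich agar and shows its dependence on leaner fare. Your cushion may be the antioxidants in B-27, which could make parkin look dispensable.

In presenilin-mutant neurons, antioxidant-rich medium can hide a fall in spare capacity, probably by damping oxidative stress. Not every laboratory finds this, and parkin needs its own validation, so run a pilot. On day 5, put all clones into 2% B-27 minus antioxidants as the primary condition, retaining 200 µM ascorbic acid, and keep sister wells in complete B-27. Count nuclei to exclude selective death. Measure on days 12 and 20, since the presenilin deficit can emerge by the earlier date with miR-9/9* and miR-124, but may need the later one with your induction method.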